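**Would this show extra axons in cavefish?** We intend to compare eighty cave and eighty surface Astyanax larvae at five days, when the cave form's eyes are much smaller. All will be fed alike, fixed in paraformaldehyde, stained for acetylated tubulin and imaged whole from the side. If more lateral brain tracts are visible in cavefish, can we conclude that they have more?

**Best answer:** Your groups differ in what covers the thing being counted. Wherever that happens, better visibility can pass for greater abundance. Larger eyes hide more brain, so surface fish would probably be undercounted, creating or exaggerating a cavefish excess.

Compare isolated brains. Dissecting 160 would take about thirteen hours, but zebrafish larvae fixed in 2% trichloroacetic acid release theirs together after brief digestion, probably because their tissue isn't cross-linked. That is worth testing in Astyanax before you fix everything.

Fix a few anesthetized larvae of each form overnight at 4°C in the acid in PBS with 1% Triton X-100. Wash, give 10–20 minutes in 1 mg/mL collagenase, wash when they start separating, and swirl gently. Proceed if both forms yield intact brains at similar rates, with continuous tubulin-stained tracts.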